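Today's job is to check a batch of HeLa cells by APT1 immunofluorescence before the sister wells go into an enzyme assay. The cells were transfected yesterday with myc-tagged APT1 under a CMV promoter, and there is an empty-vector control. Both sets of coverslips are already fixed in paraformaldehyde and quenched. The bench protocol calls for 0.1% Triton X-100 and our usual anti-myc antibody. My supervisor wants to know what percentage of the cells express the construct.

APT1 staining runs into trouble when the target is the endogenous protein, which ordinary permeabilization can leave undetectable, probably through a masked epitope. SDS and heat retrieval may help there, although labs report mixed results and I would need to check it against depleted cells.

These cells, however, overexpress APT1, and I am detecting its myc tag to count transfectants. Standard staining is suited to that, and the endogenous protein plays no part in the count. Harsh treatment could also detach the cells I need to score. I will follow the bench protocol.

That means 5 minutes in 0.1% Triton, a PBS rinse and blocking in 0.5% BSA. Anti-myc and the secondary each go on for 30 minutes at room temperature, with three washes after each. I will counterstain with DAPI, mount, and pick fields using only the nuclear channel. The empty-vector cells, imaged at the same exposure, will set the background threshold. I will then divide myc-positive cells by total nuclei and report the percentage.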